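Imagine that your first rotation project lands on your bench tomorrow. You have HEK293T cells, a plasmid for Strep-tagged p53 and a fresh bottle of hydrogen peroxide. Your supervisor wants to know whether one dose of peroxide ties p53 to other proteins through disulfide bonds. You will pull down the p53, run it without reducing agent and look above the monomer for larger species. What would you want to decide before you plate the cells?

Decide which DMEM to take from the fridge. Most of you would pick the standard bottle, with 4.5 grams of glucose per litre, and you would see no clear complexes. You could add more peroxide or wait longer, and you still wouldn't. Grow those cells in low glucose, though, and peroxide gives you about as much complex as diamide, a thiol oxidant. Why? Possibly glucose feeds the systems that remove disulfides, or possibly running short of it stresses the cells.

So culture them at one gram per litre before you treat. We don't know how long they need to adapt, so try overnight and several days the first time. Set up three dishes in that medium: untreated, peroxide and diamide as your positive control. At about fifteen minutes, block the thiols, lyse and pull down. Run each sample with and without reductant, and look for upper bands that peroxide strengthens and reduction removes.

Then, when you take the blot to your supervisor, write "1 g/L glucose" right next to the answer.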